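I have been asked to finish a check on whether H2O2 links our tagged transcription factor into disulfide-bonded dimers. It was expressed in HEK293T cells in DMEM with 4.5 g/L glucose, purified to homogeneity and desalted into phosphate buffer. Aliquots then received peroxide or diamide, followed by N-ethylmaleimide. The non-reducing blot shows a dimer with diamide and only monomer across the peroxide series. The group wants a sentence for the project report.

Seeing diamide succeed where peroxide fails makes me think about the growth medium. When living cells are treated, high-glucose culture can hide peroxide-induced disulfides, probably because glucose supplies the NADPH that the thioredoxin and glutathione systems use to undo them. In that setting I would grow and treat the cells at 1 g/L glucose before believing a negative.

Here, though, the oxidant was added after purification. The tubes held no metabolizing cells, no NADPH supply and no reductases, so nothing fed by glucose could have removed a new disulfide. Making another batch in different medium would not help answer the question.

I can read this blot in the ordinary way. I will confirm that the peroxide stock was at its stated concentration, that the lanes were loaded evenly, and that the diamide dimer collapses to monomer with DTT. If those routine checks hold, I will write that the purified protein forms a disulfide-linked dimer with diamide, but forms none detectably with H2O2 at the doses and times tested.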